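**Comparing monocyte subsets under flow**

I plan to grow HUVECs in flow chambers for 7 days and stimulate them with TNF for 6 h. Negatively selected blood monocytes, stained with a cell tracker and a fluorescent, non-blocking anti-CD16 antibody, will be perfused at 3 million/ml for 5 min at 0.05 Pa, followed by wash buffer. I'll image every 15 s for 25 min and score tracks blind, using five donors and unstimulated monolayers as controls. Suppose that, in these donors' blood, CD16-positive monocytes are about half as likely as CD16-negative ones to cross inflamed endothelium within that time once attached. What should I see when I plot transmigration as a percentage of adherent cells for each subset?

Your plot depends on having enough attached cells in each subset and on the label leaving their behaviour alone. At a rough flow of 0.1–0.5 ml/min, you will deliver 1.5–7.5 million monocytes, of which about 10% should be CD16-positive. A field holding 100–200 adherent cells would give roughly 10–20 of them, so several fields will suffice. Dividing by each subset's adherent count removes differences in abundance and capture. Do check that your kit is a pan-monocyte version, because classical monocyte cocktails deplete CD16-positive cells.

The antibody binds only one subset and could signal through CD16. To erase or manufacture your difference, however, it would have to change crossing about twofold. That is unlikely for a non-blocking, uncrosslinked label, since crossing relies mainly on integrins, PECAM-1 and CD99. Identity can be assigned at attachment, so later fading matters little.

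Timing also looks comfortable. Crossing takes a few minutes, against frames every 15 seconds, and cells crawling at roughly 5–10 µm/min move only 1–3 µm between frames. Slower cells might eventually catch up, but your assumed difference already applies to this window.

You should therefore see CD16-positive transmigration at about half the CD16-negative value, for example 30% against 60%, although the absolute levels may differ. Plot paired values for each donor, counting every cell that attached in the denominator. More CD16-positive cells should remain on the apical surface. Unstimulated monolayers should capture few cells, so report their counts alongside any percentages.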